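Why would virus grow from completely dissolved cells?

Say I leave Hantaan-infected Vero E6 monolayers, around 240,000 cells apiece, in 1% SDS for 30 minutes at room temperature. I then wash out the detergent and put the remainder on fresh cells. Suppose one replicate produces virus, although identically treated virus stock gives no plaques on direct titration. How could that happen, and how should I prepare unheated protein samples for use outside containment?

This is a real effect. Hantavirus-infected monolayers can stay infectious in unheated 1% SDS even when free virus tests negative, and the same goes for 1% Triton X-100 and 8 M urea.

The explanation is still open. Perhaps the viscous lysate shields some virus, or perhaps culture picks up rare survivors that direct titration overlooks. In either case, a single positive replicate disqualifies the protocol. Its titre won't tell you how much survived, because the virus has since multiplied.

Switch to 0.5% NP-40 substitute, using 100 µl per well with the medium removed, for 30 minutes at room temperature. Gentle as it is, it leaves no detectable Hantaan virus in monolayers of that size. You'll need to check its fit with your protein assay.

Repeat your washout and culture with the finished buffer on three replicates of your heaviest infection, and passage the negatives. Trust them only if virus grows from both PBS-treated infected cells and processed uninfected lysate carrying a small spike. Nothing should leave containment before that passes and biosafety signs off.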